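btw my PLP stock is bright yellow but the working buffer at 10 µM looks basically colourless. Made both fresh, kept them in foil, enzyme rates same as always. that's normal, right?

Yes, that's normal. PLP absorbs at around 388 nm with an extinction coefficient of roughly 5,000 per molar per centimetre at neutral pH, so 10 µM gives an absorbance of only about 0.05 in a 1 cm path. That's hard to see by eye, especially as most of the absorption is at the edge of the visible range. A millimolar stock is at least a hundred times more concentrated, so it looks bright yellow.

With fresh solutions, foil and your usual enzyme rates, there's nothing to fix. Carry on as you are, and if you want to save some stock, freeze it in small aliquots in the dark at −20 °C.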